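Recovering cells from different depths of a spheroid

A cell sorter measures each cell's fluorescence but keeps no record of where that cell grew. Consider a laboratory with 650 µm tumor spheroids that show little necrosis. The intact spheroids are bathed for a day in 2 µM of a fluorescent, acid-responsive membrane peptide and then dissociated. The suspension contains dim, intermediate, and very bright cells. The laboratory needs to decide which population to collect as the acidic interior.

Collecting the dimmest cells as the interior would discard the very population being sought. That rule suits stains whose distribution is governed by diffusion. After 24 hours with 2 µM pH-low insertion peptide (pHLIP) variant 3, the core is much brighter than the surface, probably because inserted peptide stays in place and accumulates despite limited delivery. The outer 50 µm carries moderate nonspecific label, and the dimmest layer lies roughly 50-100 µm down.

Because surface cells also fluoresce, a clean sort needs two colors. Incubate intact spheroids with both pHLIP and the non-inserting control K-pHLIP, carrying distinguishable dyes. Wash, dissociate, and compensate for spectral overlap. Collect pHLIP-positive, control-negative cells as the acid-exposed fraction, and keep pHLIP-negative cells for comparison. Exclude double-positive cells, which probably come from the rim.

This spatial pattern is established in only one colorectal line. Before relying on the gates, fix a few labeled spheroids, cut equatorial cryosections, and verify that only the active peptide marks the center. Repeat that check if the incubation is shortened or the variant is changed.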